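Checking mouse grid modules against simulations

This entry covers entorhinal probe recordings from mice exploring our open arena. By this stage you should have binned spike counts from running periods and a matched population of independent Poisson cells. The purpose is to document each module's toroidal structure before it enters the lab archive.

1. Simulate an additional population, multiplying every rate by the same rectified cosine sum with mean one. Use the mouse's spectral peaks, so that this control reflects its rhythms.
2. Extract equally sized highest-activity and random subsets from all three populations. Random sampling alone can conceal a recorded torus, while activity selection weakens a plain Poisson torus.
3. Process all six identically and archive every barcode, since the ranking may flip.
4. Check whether recording and control favor the same rule, because the evidence comes from rats. Never reject a module on random samples alone.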